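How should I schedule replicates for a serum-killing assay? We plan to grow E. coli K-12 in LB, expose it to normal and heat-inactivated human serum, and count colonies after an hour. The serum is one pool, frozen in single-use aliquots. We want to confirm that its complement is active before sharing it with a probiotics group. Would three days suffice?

**Best answer:** Repeated thawing is the usual concern, but your aliquots avoid it.

You are also using just one growth condition, and cells carry their past into a test. That misleads when they must represent cells raised elsewhere. A probiotic E. coli killed after LB can multiply in serum after glucose minimal medium, which seems closer to life in the gut.

Your bacteria, though, only report on the serum. K-12 lacks O antigen, and its killing by complement after growth in LB is textbook behaviour.

So keep LB. Run one independent culture on each of three days, with a fresh aliquot each time. Count at zero and one hour, and accept the pool if counts consistently collapse in normal serum while holding up in heated serum.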